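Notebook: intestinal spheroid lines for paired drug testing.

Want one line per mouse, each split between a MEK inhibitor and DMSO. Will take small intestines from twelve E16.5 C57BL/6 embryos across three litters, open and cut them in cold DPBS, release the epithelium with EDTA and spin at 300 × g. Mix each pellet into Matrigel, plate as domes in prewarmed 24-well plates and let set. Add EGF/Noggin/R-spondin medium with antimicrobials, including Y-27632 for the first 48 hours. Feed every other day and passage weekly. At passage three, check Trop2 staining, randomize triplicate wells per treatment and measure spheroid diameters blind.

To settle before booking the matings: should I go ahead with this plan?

The first question is whether E16.5 intestine can supply the intended cultures. Mature crypts have not yet formed, which would matter if the method depended on isolating them. Here, EDTA releases fetal epithelium containing proliferative villus-base and intervillus progenitors, and a 300 × g spin collects both fragments and small clusters. Each embryo provides little tissue, but Y-27632 supports early survival and three passages allow expansion, so one line per embryo is realistic.

The absence of added Wnt might also seem a concern, since adult intestinal cultures generally need it to remain cystic. Fetal progenitors, however, can grow as undifferentiated spheroids in EGF, Noggin and R-spondin alone. Trop2 is an appropriate marker for this state.

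Developmental timing deserves more weight. The proportion of spheroids falls toward birth as budding organoids become more common, so E16.5 cultures may start as a mixture. Spheroids should still be plentiful at this stage and tend to persist through passaging. The Trop2 check comes at the passage used for testing, and splitting each line between drug and vehicle balances differences in starting composition or developmental age between litters.

The drug comparison itself has no obvious conflict with the culture conditions. Y-27632 is withdrawn long before treatment, so it should not confound the response. EGF stimulates the pathway being inhibited, but it is present in both arms and provides a suitable background for testing MEK dependence. Diameter reflects lumen fluid as well as cell number, which makes it a measure of overall spheroid expansion, and the plan claims nothing more specific. Twelve embryos from three C57BL/6 litters is also a plausible yield.

None of these concerns warrants altering the design, so the matings can be booked and the work can go ahead as planned. Confidence is fairly high, with the main remaining risk being the ordinary loss of an occasional line during establishment.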